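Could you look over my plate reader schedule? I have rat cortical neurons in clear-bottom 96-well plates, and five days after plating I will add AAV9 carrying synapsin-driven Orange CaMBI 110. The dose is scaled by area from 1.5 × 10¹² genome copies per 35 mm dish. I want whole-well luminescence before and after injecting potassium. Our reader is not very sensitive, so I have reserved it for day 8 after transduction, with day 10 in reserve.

Move your reservation to day 4. When Orange CaMBI 110 is strongly expressed, it collects into puncta. Cells with puncta remain fluorescent, but they produce little luminescence and stop responding. At your dose this can be widespread by day 5, so both of your dates risk giving less usable signal. A reader cannot show you the cause, because it sums the whole well.

1. Transduce separate plates on consecutive days and book day 4 for each. Your reserve is then a younger plate.
2. From day 3, examine fluorescence daily on a microscope at high magnification, and log the fraction of cells with puncta. The timing rests on limited observations in dishes, so let these counts settle your date.
3. Run the plate once fluorescence is diffuse and spare wells give measurable light that rises with potassium.
4. If the light is weak, return to the microscope. Faint, evenly filled cells may need one more day. Speckled cells mean starting again with an earlier read or less virus.
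5. You cannot remove individual cells from a well's total, so set a puncta cutoff for rejecting wells before seeing any responses. Report the fraction rejected.
6. Collect light without an emission filter. Start with 100 µM furimazine and adjust the integration time on spare wells. Record a baseline, then inject potassium to about 30 mM final.
7. Subtract background to obtain L(t). Substrate consumption lowers the baseline, so for a short run fit the unstimulated readings to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the starting level, P the plateau and k the decay constant. Report L(t)/B(t) − 1.
8. Include wells with a calcium-insensitive luciferase. These should barely change on injection, while the sensor wells should brighten modestly.

If you need more freedom over dates, consider BRIC, an indicator that uses diphenylterazine and appears less prone to puncta.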